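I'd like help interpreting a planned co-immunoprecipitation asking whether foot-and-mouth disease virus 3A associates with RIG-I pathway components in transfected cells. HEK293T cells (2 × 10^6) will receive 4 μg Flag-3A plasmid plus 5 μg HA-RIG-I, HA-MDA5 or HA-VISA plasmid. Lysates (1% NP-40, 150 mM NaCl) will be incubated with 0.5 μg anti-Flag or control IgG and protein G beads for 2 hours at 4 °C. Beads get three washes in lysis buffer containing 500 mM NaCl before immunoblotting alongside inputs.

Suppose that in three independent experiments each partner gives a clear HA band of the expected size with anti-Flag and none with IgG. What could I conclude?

Let's trace how an HA protein reaches the beads. The clean IgG lanes come from the same lysates, so partners that simply stick to beads or sediment as aggregates are a poor explanation.

Could two abundant tagged proteins stick together indiscriminately? Three positives out of three invites that question, and IgG doesn't test it. But Flag and HA have no appreciable affinity for each other, and stickiness would have to produce clear bands after three washes in detergent and 500 mM salt. That is possible but less likely than association, especially as these partners belong to one signalling complex. An unrelated HA protein and a lysate lacking Flag-3A would firm this up.

Could something bridge them? Both 3A and VISA are membrane anchored, but 1% NP-40 should dissolve most shared membrane. Bridging by RNA or endogenous VISA remains plausible, which limits what we can say about direct contact while leaving the association intact.

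We could conclude that 3A reproducibly associates with RIG-I, MDA5 and VISA when co-expressed in HEK293T cells, in complexes that survive high-salt washing. We would not yet have shown direct binding to each, association at endogenous levels during infection, or inhibition of signalling.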